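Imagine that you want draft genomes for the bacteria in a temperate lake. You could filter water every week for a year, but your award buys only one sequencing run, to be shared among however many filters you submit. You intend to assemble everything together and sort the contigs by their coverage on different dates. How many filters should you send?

Start with 10–20 contrasting dates, keeping their coverage separate, if you use CONCOCT, MaxBin or MetaBAT. In simulations, these lose accuracy as fixed reads are split further, perhaps from modelling near-zero coverage badly, perhaps from handling extra dimensions poorly. A multinomial mixture of raw counts improves instead, provided species fluctuate differently, most likely because extra samples sharpen those differences. Use it if you need every week. Labs report differing results, so simulate your run at several sample counts with your binner, and send the number that recovers genomes best.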